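A malaria researcher would naturally assume that a mosquito gut with no antibody staining holds no parasites. With antibody 32F71, however, heavily infected guts can look empty after paraformaldehyde, which probably alters the recognised site. Unfixed guts do stain. A negative may thus describe how the target was prepared more than whether it is there.

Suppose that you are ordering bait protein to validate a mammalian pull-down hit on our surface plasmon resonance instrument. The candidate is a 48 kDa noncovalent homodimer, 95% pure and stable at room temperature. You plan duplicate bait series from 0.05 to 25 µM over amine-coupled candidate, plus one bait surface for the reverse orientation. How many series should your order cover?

Your estimate assumes that the purified target offers the same sites as it did in lysate. Wherever handling takes a site out of play, its binder finds nothing. Here the bait stands in for the antibody, and concentrating the candidate, which favours dimers, stands in for fixation. A bait that binds only free subunits, apparently at their interface, can then miss in both orientations and lead you to abandon a sound hit. How common this is remains unknown.

Order enough for four series, plus coupling and controls. Unlike fixation, pairing can often be undone on the very sample you tested, and the extra two series are for that surface. Use light activation and a low coupling density, and avoid acidic regeneration during the first duplicates. If both orientations show nothing, we suggest a 30–60 second pulse of 10 mM glycine at pH 3, repeated at lower pH, down to 2, if required. Check that the immobilized response plateaus at half in running buffer. Then run the remaining bait duplicates over the monomers, and over an unrelated acid-treated protein, which should stay blank.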